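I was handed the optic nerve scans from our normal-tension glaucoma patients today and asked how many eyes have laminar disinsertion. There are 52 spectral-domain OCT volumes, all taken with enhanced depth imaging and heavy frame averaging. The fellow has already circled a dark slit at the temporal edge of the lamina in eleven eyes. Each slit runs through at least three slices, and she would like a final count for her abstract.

I should see whether those slits survive polarization-independent imaging before counting them. Scleral birefringence can shift returning light into a polarization that an ordinary scanner misses, making sound tissue look split. That would repeat across frames and slices, so neither averaging nor her three-slice rule reassures me.

I'll check whether our machine has polarization-diversity detection and, if not, request dense rescans on one that does. With the two reference powers balanced, I'll compute |E1 + E2|² from the complex channel signals and find each slit there first, to be sure of my location. Then I'll switch that slice to |E1|² + |E2|². If the slit fills in, it was artifact. If it stays and nothing shadows it, a defect is supported. The paired en face views should agree.

I expect most to stay, though there is too little evidence to predict how many. Without rescans, her abstract should name our device, list these separately from central holes, and say "suspected defects, birefringence artifact not excluded." I'll also test whether dropping a few changes her conclusion.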